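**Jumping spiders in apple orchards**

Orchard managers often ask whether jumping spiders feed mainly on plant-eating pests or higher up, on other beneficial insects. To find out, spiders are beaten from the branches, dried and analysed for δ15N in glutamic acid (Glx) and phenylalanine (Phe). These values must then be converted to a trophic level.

Spiders appear to enlarge the Glx−Phe difference by only about 1.9‰ over their food, compared with the usual 7.6‰. The ordinary conversion therefore reads about 0.75 too low and could hide predation on beneficial insects. Count the spider's step by itself:

Trophic level = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64

Use β = −8.4‰ for C3 vegetation. A result near 3 suggests a diet of herbivores. The spider constant is still tentative, so check that spiders fall about one level above their sampled prey.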